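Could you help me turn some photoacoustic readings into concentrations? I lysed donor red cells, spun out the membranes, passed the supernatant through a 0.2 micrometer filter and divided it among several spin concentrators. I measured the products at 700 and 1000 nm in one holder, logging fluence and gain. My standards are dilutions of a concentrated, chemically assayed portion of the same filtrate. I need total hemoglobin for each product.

You can use an ordinary concentration calibration. Trouble arises when concentrated blood contains varying proportions of intact and lysed cells, because apparent hemoglobin then follows the intact fraction even though the true total is conserved. Your products and standards all come from one cell-free filtrate, so there is no intact fraction to vary.

First, normalize each peak-to-peak amplitude for incident fluence and gain. Read a buffer blank too, since water contributes at 1000 nm, and account for that background. Next, solve P = εHb·a + εHbO2·b at your two wavelengths, using the extinction coefficients of deoxyhemoglobin and oxyhemoglobin. Plot a + b against the assayed concentrations of your standards, and read each product's total hemoglobin from that curve.

Keep the buffer, temperature and geometry the same throughout. Dilute any product that lies above the calibrated range, then multiply its result by the dilution factor. Use fresh material to limit methemoglobin formation, and take replicate readings to estimate precision. You can report the resulting concentrations directly, with no correction for lysis.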